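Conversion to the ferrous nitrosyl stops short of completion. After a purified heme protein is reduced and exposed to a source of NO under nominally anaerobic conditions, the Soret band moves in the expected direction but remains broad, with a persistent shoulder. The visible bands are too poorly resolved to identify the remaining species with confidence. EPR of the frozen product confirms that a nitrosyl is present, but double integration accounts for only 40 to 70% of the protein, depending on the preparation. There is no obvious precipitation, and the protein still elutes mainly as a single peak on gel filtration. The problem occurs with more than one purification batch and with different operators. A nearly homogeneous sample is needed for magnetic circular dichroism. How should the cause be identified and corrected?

My best bet is residual ferric heme, from incomplete reduction or reoxidation by trace oxygen. Next come insufficient NO, leaving unligated ferrous heme, and a damaged or differently coordinated fraction. Identify the shoulder before changing the recipe.

1. Record ferric and ferrous reference spectra in the same buffer and compare them with the product using difference spectra. Run wide-sweep EPR near 10 K, looking for high-spin ferric heme near g = 6 and low-spin features around g = 2.4 to 3. Unligated ferrous heme will be silent.
2. Split a preparation anaerobically, adding fresh dithionite to one portion, fresh NO to another and both to a third. This is the quickest test. Run myoglobin alongside to check the reagents and technique.
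3. If reductant helps, improve oxygen exclusion and verify full reduction before adding NO. Use fresh dithionite, thoroughly degassed buffer and gastight syringes.
4. If NO helps, assay the donor or scrub the gas through alkali, minimize headspace and titrate to a constant spectrum. Keep dithionite to a small excess, since it consumes NO. If the protein makes its nitrosyl from nitrite, slow NO release can drain a limited reductant supply. In that case, try about 30 equivalents of DEA NONOate after reduction to push the dissociation back. Follow the capped sample to a plateau, which can take over an hour in active-site mutants.
5. If nothing helps, check for mixed five- and six-coordinate nitrosyls. With histidine ligation, these absorb near 400 and 420 nm respectively, and the former gives a sharp EPR triplet. Vary pH or add substrate to favor one form. Excess NO may also shift the proportions. Both count in EPR, so this alone cannot explain the missing spins.
6. Measure heme by pyridine hemochrome and count spins per heme at nonsaturating power, since apoprotein lowers the apparent yield. If the protein normally binds CO, incomplete binding suggests a damaged fraction that needs further purification or reconstitution.

For MCD, add degassed glycerol before reduction, because it is an easily overlooked source of oxygen. Form the nitrosyl last, check it in the MCD cell and freeze promptly once the spectrum stops changing. If a mixture persists, record matched ferric and ferrous samples for subtraction, since even a little low-spin ferric heme can dominate the low-temperature spectrum.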